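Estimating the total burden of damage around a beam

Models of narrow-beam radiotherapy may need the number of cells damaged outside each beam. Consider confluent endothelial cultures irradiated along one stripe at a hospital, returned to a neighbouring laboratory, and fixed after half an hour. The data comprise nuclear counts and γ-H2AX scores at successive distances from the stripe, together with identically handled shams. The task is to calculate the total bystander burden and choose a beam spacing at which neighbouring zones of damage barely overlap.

Both answers depend on the distant part of the profile, which the return journey may have lowered. One might expect agitation to spread damage farther. However, the signal appears to be rebuilt from cell to cell, and agitation probably washes away the local messengers that keep it going. Sham subtraction removes background but cannot restore a lost response. The model therefore risks giving too small a burden and too narrow a spacing.

Obtain the input profile from cultures kept warm and still, in unchanged medium, from exposure to fixation. For each distance bin i, calculate the excess percentage:

Eᵢ = 100 × positive nuclei / total nuclei − matched sham percentage.

With Nᵢ nuclei in each bin, the burden is Σ NᵢEᵢ / 100. As a first estimate, separate the beam edges by twice the distance at which the excess falls below a preset threshold. Repeat at later times, since damage may take several hours to peak.

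Before reusing the transported data, compare moved and stationary cultures at one fixation time, each with shams, and subtract the moved excess from the stationary excess over a predefined band. Evidence for this bias is limited and supplies no universal multiplier. Without the comparison, present the burden as a probable underestimate.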